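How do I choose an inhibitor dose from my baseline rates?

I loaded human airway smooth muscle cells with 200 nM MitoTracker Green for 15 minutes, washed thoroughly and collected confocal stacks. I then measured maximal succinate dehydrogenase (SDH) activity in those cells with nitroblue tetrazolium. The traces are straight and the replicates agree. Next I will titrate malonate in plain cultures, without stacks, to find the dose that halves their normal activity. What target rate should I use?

Most people would halve the existing mean, but that target is probably too low and would lead you to use too much malonate. Your MitoTracker Green loading can depress SDH activity despite washing, even with an artificial electron carrier in the assay. Straight, reproducible traces do not exclude this.

No general correction factor is established, so get a new baseline from unstained sister cultures. Record optical density (OD) at 570 nm every 15 seconds, excluding nuclei. Fit the linear period, about eight minutes, and subtract the succinate-free slope. Calculate rate = (ΔOD/min)/(26,478 M⁻¹ cm⁻¹ × path length in cm). Your target is half that rate. Keep succinate constant throughout the titration, because malonate competes with it.

Evidence for the dye effect is limited, so run a stained dish alongside to see your own bias. If you later need volume and activity from the same cell, use matrix-targeted GFP and confirm that labelled, imaged cells match unlabelled ones in activity. Do not pool the new volumes with your old ones, since GFP gives higher values.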